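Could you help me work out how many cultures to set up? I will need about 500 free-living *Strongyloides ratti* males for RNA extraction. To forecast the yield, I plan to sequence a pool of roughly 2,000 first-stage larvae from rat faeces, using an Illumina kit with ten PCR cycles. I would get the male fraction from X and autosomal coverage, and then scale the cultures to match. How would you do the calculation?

Most people would take the X:autosome ratio, R, and calculate 2(1 − R). That could leave you badly short of males. With PCR-amplified Illumina libraries, individual infective larvae show a ratio in the region of 0.7 despite being XX, so they appear about 60% male. Treat the size as tentative: it varies with the laboratory and hasn't been established for pools.

1. Sequence known females alongside your pool, with the same extraction and ten cycles. First-stage offspring of free-living adults are suitable, because they are all female and match your stage.
2. Calculate their ratio, b. Check it within bins of equal GC as well, and review the mapping if a deficit persists there.
3. If b is near 1, use m = 2(1 − R) for the male fraction. Otherwise, try m = 2(1 − R/b), which assumes the same bias and DNA yield in both sexes.

The adjustment has no established track record, so leave a margin. Culture at least 500/m larvae, plus extra for that uncertainty and for losses before adulthood.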